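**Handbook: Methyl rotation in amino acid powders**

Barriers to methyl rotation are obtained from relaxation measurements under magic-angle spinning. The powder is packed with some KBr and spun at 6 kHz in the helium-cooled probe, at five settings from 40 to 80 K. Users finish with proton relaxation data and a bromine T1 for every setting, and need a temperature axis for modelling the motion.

1. Choose the thermometer by its sensitivity. Around 300 K, bromine T1 flattens out and reaches the end of its calibration, so it needs comparison with the bromine shift and methanol. Between 40 and 80 K, it changes by roughly 3–9% per kelvin, and the standard T1 reading is the right choice.

2. Confirm that the recovery delays were long enough. T1 grows from about 1.2 s at 80 K to about 9.5 s at 40 K, so the coldest curve needs delays approaching 50 s.

3. Obtain each temperature in kelvin numerically from T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. The curve is steep enough that a 2% fitting error moves the answer by well under a kelvin.

4. Use these values directly in the model. No second standard is required, since the shift is usually the poorer thermometer here and methanol is frozen.

5. Return to one setting and remeasure T1 before unloading. Performance is not uniform across laboratories, so record your own repeatability with the results.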